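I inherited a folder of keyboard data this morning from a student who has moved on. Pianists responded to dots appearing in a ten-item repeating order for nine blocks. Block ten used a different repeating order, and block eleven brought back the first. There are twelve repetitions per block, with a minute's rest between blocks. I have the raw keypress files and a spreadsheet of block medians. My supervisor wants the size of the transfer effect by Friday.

The spreadsheet is tempting, but what would block ten's median represent? The pianists will probably be adapting by the second or third repetition, so most of that block comes after the worst disruption. Block eleven should start slowly while they readjust. Both effects would squeeze the usual contrast.

So I need the raw files. I'll commit now to a twenty-trial early window, skipping two opening trials if the order is second-order, then plot median correct times per repetition.

My initial cost will be early block ten minus the end of block nine. Those rests could change starting speed, though. If training shows that, I'll subtract early block nine instead.

For adaptation, I'll take block ten's early median minus its last-twenty-trial median, then deduct block nine's equivalent. Recovery gets its own column, and block eleven's first three repetitions stay out of any baseline.

I'll show the whole-block figure too. My window is borrowed from thin eye-movement evidence, and if block ten proves flat, I'll lead with that steadier figure.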